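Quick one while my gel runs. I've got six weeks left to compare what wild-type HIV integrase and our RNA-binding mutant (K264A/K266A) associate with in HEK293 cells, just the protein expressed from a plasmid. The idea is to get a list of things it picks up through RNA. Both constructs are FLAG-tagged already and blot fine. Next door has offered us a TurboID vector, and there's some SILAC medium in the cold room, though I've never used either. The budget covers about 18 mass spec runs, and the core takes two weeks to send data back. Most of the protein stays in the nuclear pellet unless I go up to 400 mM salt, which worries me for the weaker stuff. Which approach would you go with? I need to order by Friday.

I'd go with label-free FLAG IPs, with and without RNase. Your constructs already work, and RNase tests RNA dependence directly. TurboID needs cloning and validation and reports proximity, while SILAC labelling would take about two of your four bench weeks.

Use 16 runs for wild type and mutant, each with and without RNase, in four biological replicates, and the last two for empty vector. Your list is whatever falls with both RNase and the mutation. Proteins lost only with the mutant may need those lysines for direct contact. K264A/K266A also weakens direct binding to INI1/SMARCB1, at least in the isolated C-terminal domain, so INI1 and its SWI/SNF partners could drop out independently of RNA. Blot your pilot IPs for INI1 to check.

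To avoid 400 mM salt, digest the nuclei with RNase-free DNase I in 150 mM NaCl, 0.5% NP-40, 2.5 mM magnesium and 0.5 mM calcium. Avoid Benzonase, which destroys RNA too. Split each extract, add RNase A at 100 µg/ml to one half and RNase inhibitor to the other, then spin again and check that bait levels still match.

Pilot the extraction by blot in week one. If integrase stays in the pellet, try 0.1% formaldehyde for ten minutes followed by sonication. Crosslinking blunts the RNase effect, though, and the mutant comparison alone can't establish RNA dependence. Submit by the end of week three to leave a week for analysis.

By Friday, order anti-FLAG magnetic beads, FLAG peptide, DNase I, RNase A, RNase inhibitor and an INI1 antibody, and book the core.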